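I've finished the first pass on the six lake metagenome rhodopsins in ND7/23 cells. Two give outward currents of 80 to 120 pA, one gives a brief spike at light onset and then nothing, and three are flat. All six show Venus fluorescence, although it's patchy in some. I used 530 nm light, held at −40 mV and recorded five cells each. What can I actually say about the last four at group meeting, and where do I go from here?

Say that one shows light-driven charge movement without detectable sustained transport, and three gave no detectable current as Venus fusions at 530 nm and −40 mV. You can't call them nonfunctional, and Venus shows expression, not surface delivery.

The spike suggests a sensor or slow-cycling pump. An artifact is unlikely if the flat cells were illuminated identically. Try flashes with increasing dark intervals, since slow recovery points to a long photocycle.

For the flat three, my first suspect is intracellular retention, especially where fluorescence is patchy. Check by confocal with a membrane dye, and if needed add the Kir2.1 trafficking signal between rhodopsin and Venus, with the ER export signal last. A directly fused C-terminal tag can occasionally silence a pump, so also try them untagged, with Venus on a separate plasmid.

Meanwhile, retest all four with 1 to 5 µM all-trans retinal, at 470, 530 and 590 nm, from −80 to +40 mV, alongside a working construct. If they stay silent, try untagged protein in E. coli for pigment and light-driven pH changes.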